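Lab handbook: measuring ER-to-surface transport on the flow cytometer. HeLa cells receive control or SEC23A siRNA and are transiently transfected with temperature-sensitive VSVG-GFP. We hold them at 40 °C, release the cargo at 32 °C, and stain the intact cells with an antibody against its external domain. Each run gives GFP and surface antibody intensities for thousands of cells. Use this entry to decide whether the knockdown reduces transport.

1. Keep all live, GFP-positive singlets, including the brightest and those without surface stain. SEC23B probably handles modest loads alone, so gating out bright cells removes those most likely to show a defect.
2. Keep both channels on scale and titrate the antibody. A surface plateau that remains may reflect limited export capacity, so keep those events.
3. Divide each cell's surface signal by its GFP signal, both background-corrected, to measure transport per unit of cargo.
4. Draw low, medium and high GFP gates on each run's control and copy them to every tube, so that loads are comparable. No cutoff is established, but the top fifth is a reasonable high gate.
5. Calculate R = median knockdown transport / median control transport per gate and run. Report inhibition, 100 × (1 − R), for each gate, with high as the main comparison. A pooled value mostly reflects modest expressers and can look negative.
6. Across independent runs, test log R against zero for inhibition, and log R(high) − log R(low) for load dependence.
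7. Move the gates and confirm that the conclusion holds, because evidence for this pattern is limited.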